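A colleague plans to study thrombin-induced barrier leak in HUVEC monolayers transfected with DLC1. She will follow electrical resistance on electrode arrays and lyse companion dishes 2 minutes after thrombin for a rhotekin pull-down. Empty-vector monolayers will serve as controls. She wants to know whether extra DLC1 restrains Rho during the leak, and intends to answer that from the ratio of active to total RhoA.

Her lysate pools every membrane of every cell, including cells that missed the plasmid. In HUVECs, such lysates show efficient thrombin-induced RhoA activation even when overexpressed DLC1 blocks Rho activation at the basal membrane. Her ratio could therefore dismiss a real inhibition.

She should grow companion monolayers on glass with low expression of the Rho sensor dT-2xrGBD, comparing empty vector, DLC1 and GAP-dead R677E. She should film expressing cells by total internal reflection fluorescence (TIRF), taking a frame every 10 seconds through 3 minutes of baseline and 12 minutes of thrombin. The readout is each cell's signal at 2 minutes divided by its baseline. Because these cells retract, footprint tracking matters, as do vehicle and inert membrane marker controls.

She should also count expressing cells, enrich if many are dim or negative, and repeat both assays with matched timing. Confocal imaging would be needed to say that junctional membranes escape the block.

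I would approve the resistance measurements and base the Rho conclusion on TIRF, accepting the pull-down only if it detects inhibition after enrichment.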